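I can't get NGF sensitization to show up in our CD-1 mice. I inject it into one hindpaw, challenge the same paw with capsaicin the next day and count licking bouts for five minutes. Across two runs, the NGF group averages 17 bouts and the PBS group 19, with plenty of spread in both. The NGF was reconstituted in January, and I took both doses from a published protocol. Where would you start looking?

I'd start with the readout. Sensitized mice may lick for longer without starting more bouts, so rescore any videos blind for total licking time. Time paw shaking too, since it may crowd out licking in a strong response, though that's uncertain with capsaicin.

Next, suspect a capsaicin ceiling, since published doses don't always transfer between strains. Pilot roughly 0.1, 0.3 and 1 µg per paw, and choose one giving a small but reliable response.

Then consider the NGF, which loses activity with prolonged refrigeration or repeated thawing and sticks to plastic. Make fresh stock with 0.1% BSA and freeze single-use aliquots at −80°C.

To separate these quickly, compare old NGF, fresh NGF and vehicle on Hargreaves at baseline, 4 and 24 hours. If only fresh works, replace your stock. If both work, fix the capsaicin assay, challenging earlier if sensitization has faded by 24 hours.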